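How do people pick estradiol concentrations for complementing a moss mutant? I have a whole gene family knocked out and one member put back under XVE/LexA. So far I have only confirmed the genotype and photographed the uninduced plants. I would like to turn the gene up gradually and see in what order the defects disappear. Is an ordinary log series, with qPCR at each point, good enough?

A log series can miss the order entirely. Plants may go from null to almost normal below 1 nM, passing through states just twofold apart, so several transitions could hide between your 0.1 and 1 nM plates.

I would use 0, 0.02, 0.07, 0.2, 0.4, 0.6, 0.9 and 5 nM, and one plate at 1 µM. Keep that last one, because lines vary enormously and you cannot claim a plateau or a dud without it. If it improves rescue or raises expression, explore 1 nM to 1 µM next. Support for the exact low doses is thin, so shift to twofold steps around wherever your own plants change.

Record the first dose that corrects each defect, checking that solvent-only plants look null and treated wild type looks normal. Trust morphology for the order, as qPCR may barely detect the transcript at the bottom end.

Do still divide transgene abundance by the wild-type total for the family. Full induction can fall short of that total, while a large overshoot can itself spoil growth.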